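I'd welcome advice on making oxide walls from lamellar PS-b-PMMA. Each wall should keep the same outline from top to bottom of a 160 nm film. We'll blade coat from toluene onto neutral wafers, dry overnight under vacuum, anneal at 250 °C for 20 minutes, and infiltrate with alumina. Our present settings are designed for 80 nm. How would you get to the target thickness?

Retained solvent is the common concern with thicker films, but your overnight drying should cover it.

Think instead about whether a pattern that must be continuous will be started in one body of material or in two. Regions that become ordered before they have mixed can choose different directions, and once established, those choices are slow to reconcile.

Repeating your present pass would create two such regions, each probably forming lamellae before the boundary between them heals. The lamellae end up vertical by either route, but in a stack the upper set can run across the lower. A top view could then show convincing walls while concealing a crisscrossed lattice.

I would deposit the whole thickness at once, since two identical coats can retain a different architecture from one even after your full anneal. Explore 1–3 wt% and 15–35 mm/s at a gap of about 50 µm until you reach 160 nm. If you're forced to recoat, knowing that each layer stands upright is only half the prediction, and you must also establish how they connect. Remove the polymer after infiltration, cleave, and compare with a single coat, following individual walls down to the substrate.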